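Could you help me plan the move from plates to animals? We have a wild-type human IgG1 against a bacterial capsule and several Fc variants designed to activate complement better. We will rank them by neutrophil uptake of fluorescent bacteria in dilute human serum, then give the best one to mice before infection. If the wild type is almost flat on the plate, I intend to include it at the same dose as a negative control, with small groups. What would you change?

I would plan for a wild type that may protect. Such an antibody can look nearly inactive in dilute human serum and still drive phagocytosis in mouse serum and protect mice. This is known for a pneumococcal antibody and its hexamer-enhancing mutant, given before infection to female BALB/c mice. For your antibodies it is a risk to check, and small groups could leave you unable to separate them.

1. Keep your screen. Opsonize the bacteria with twofold antibody dilutions in 2.5% IgG/IgM-depleted human serum for 20 minutes at 37°C. Add one human neutrophil per ten bacteria, shake for 30 minutes at 37°C, and read by flow cytometry. Confirm in 5% normal serum.

2. Before fixing group sizes, titrate the wild type and finalists against the challenge strain in both human serum and serum from the mice you will use. Run 2.5% and one higher concentration with the same human neutrophils. Include no-antibody, irrelevant-IgG and heat-inactivated controls, and compare raw fluorescence.

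3. If mouse serum or extra serum narrows the gap, size the study for a smaller advantage. If nothing works in mouse serum, verify its complement activity. Don't discard a variant on that plate alone, since mouse serum isn't established as the better predictor of protection.

4. Whatever the plate shows, give the wild type at both the variant's dose and three times that dose. For intranasal pneumococcal challenge, a workable start is 100 µg of variant, 100 or 300 µg of wild type, or buffer, given intraperitoneally 3 hours beforehand. Follow 24-hour bacteremia and 7-day survival.

The fourth step matters most. A variant can win at equal doses while roughly threefold more parent protects about as well. The extra group gives only a rough potency ratio, but it can reveal protection you would otherwise understate. Make buffer your negative control, and budget for two wild-type groups.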